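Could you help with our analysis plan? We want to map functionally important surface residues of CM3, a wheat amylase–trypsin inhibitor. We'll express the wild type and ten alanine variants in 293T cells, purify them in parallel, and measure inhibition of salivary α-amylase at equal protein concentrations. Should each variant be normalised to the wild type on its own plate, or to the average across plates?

Either calculation assumes that your reference is active, and that expectation comes from grain-derived material. Once a protein is taken out of its natural assembly and made by other cells, even the unaltered sequence may lose a familiar function. Partners, tags, glycosylation or folding could be responsible, but nobody knows which in this case. Your wild type will probably show no inhibition, so you would divide noise by noise and might label residues as important at random.

The amylase and trypsin activities are both reportedly missing from CM3 made in human cells, and from 0.19, CM1 and CM3 made in Pichia. Human-cell CM3 has better, though still limited, support as an α-glucosidase inhibitor. Before making variants, titrate fresh wild type against about 0.1 U/mL yeast α-glucosidase, using p-nitrophenyl-α-D-glucopyranoside near or below its Km and a mock purification as a control. If you obtain a clear dose response, put a wild-type series on every plate and report 100 × IC50(wild type) / IC50(variant) within that plate. Your map will then describe the residues needed for α-glucosidase inhibition.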